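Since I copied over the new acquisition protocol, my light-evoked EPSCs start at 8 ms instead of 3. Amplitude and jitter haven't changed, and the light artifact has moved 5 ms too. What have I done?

You've almost certainly added a 5 ms delay to the light command, or shifted the point you measure time from. The artifact and EPSC moved together, so the latency from the light is still 3 ms and the synapse is behaving as before.

Open the old and new protocols side by side and check these in order:

- The pulse may start 5 ms later because of a longer baseline, an extra epoch or a trigger delay. Restore the old onset.
- The sweep may include more pretrigger time. In Clampex, the automatic initial holding period is 1/64 of the sweep, so a longer sweep delays everything. If the test pulse has moved too, suspect this.
- The new sampling rate may differ, shifting any onset defined in samples. Set it in milliseconds instead.

If the protocols look identical, record the light's TTL command on a spare input. A TTL that coincides with the artifact puts the offset in the acquisition settings, while one that leads by 5 ms points to a delay in the driver or pulse generator.

Your recordings are still usable. Measure latency from light onset, and move any fixed analysis windows by 5 ms so they don't clip the peak.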